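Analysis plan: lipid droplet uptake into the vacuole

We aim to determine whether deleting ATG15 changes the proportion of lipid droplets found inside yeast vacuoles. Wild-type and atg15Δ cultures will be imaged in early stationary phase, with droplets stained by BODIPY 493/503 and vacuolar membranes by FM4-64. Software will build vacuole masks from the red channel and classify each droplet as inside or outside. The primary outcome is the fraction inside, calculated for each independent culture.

Droplet classification requires that the red dye has reached the vacuole. Delivery is slow at this age, so wild type will receive roughly 3 hours of chase instead of the log-phase 30 minutes. Because atg15Δ often remains incompletely labelled even then, shared timing could distort its masks and create a false uptake difference. These times are provisional. We will first test 3, 4 and 5 hours per strain, selecting the shortest chase whose masks agree with transmitted light. Failing that, we will draw masks from transmitted light and report how often labelling was incomplete.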